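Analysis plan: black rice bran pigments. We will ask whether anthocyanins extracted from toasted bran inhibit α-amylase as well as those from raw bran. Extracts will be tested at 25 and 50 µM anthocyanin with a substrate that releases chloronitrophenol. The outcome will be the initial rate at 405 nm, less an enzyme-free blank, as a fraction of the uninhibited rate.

Any extract with a fraction of one or more will go to isothermal titration calorimetry before being classified. Black carrot extract gives such values despite blanking, yet inhibits by calorimetry at 100 µM, probably because an optical artifact conceals inhibition. Rice extracts could share this behavior.

The cell will hold about 1 mM substrate at 37 °C, with or without a verified 100 µM anthocyanin. We will inject enzyme once, to about 5 nM, and follow power back to baseline. Reduced initial power with a prolonged reaction will count as inhibition. Cyanidin-3-glucoside, run under identical conditions, will anchor a ranking at that dose only.

Extracts for optical readings will first stand for an hour at assay pH. Since laboratories report different outcomes, we will also read 0–35 µM chloronitrophenol standards with and without each extract, at working strength and matched pH. Where slopes differ, rates recalculated from the extract's own slope will be provisional, and calorimetry will proceed either way.

We will report that toasting abolishes inhibition only if the heat traces support it.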